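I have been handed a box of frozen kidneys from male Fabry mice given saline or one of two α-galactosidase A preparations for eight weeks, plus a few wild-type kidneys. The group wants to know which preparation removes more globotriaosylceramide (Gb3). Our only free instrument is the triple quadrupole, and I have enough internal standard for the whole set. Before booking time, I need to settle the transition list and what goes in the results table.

My instinct is to add every transition into one total, but that would blunt the comparison. Mouse kidney holds Gb3 with one or two extra ceramide hydroxyls, and infused enzyme hardly touches it. If that pool were 50 units and the preparations left 4 and 12 units of the rest, I would be reporting 54 against 62 for a threefold difference. The comparison has to rest on non-hydroxylated Gb3.

This instrument records only what I request, so I need transitions for zero, one and two extra hydroxyls, from about C16 to C26, including unsaturated chains. Ordinary d18:1/16:0, neutral mass 1023.67, belongs in the zero class, and each hydroxyl adds 15.9949 Da. If I use sodium adducts, a potassium adduct will sit only 0.021 Da from the hydroxylated species. My quadrupoles cannot resolve that, so I will need chromatographic separation or protonated precursors.

I will run pooled saline and treated extracts first, then lock the species list and structural assignments before looking at group differences. For each mouse, I will quantify the species against the internal standard, divide by protein and sum by class.

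My headline number will be the ratio of geometric means for the non-hydroxylated sum. That means taking logs, finding the difference between preparations with its confidence interval, and exponentiating. Beside it goes 100 × treated/saline for each class and the total, since the hydroxylated material is still storage.

Then come my checks. Do both hydroxylated classes stay near saline? A drop would deserve its own report. Does grouping by chain length or unsaturation explain the response better? Have both preparations reached wild-type levels in the responsive class? If so, ranking needs a lower dose.

I should tell the group that the evidence is limited, and that sharper discrimination is expected from arithmetic but unproven. I also cannot blame the residue on delivery, because poor hydrolysis could leave it too.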